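# Check the staining gas before calling a hydrogenase form absent

When you catalogue active hydrogenase complexes on native gels, or compare their assembly between conditions, staining in the anaerobic chamber's atmosphere can miss a major form. In crude Synechocystis extracts on anoxic Blue Native gels run with 1 mM DTT, the Hox hydrogenase gives a prominent band near 210 kDa under 100% H2, with either benzyl or methyl viologen. With benzyl viologen under 3.6% H2, typical of chamber gas, that band is absent. Relying on that stain alone, you could mistake its absence for an assembly defect.

Chamber gas probably supplies too little hydrogen for this form to stain. That explanation is not established, since differences in load, extract or staining time could also contribute. Staining side by side will settle it for your sample.

To see the major forms, stain with 1 mM methyl viologen under 100% H2, in a sealed vessel flushed at a safely vented station. Copy that combination before varying its parts. In air-exposed extract, it also reveals a band near 165 kDa that benzyl viologen under 3.6% H2 misses, though that gain belongs to the dye and gas together. Don't expect it to recover everything. After the extract is shaken in air for 30 minutes, the 210 kDa band is missing even under pure hydrogen, so keep extracts anoxic. For an inventory, also use 1 mM benzyl viologen under 100% H2, which shows several faint bands too.

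To check whether the gas matters, run one extract at equal loads and split the gel. Stain both pieces with 1 mM benzyl viologen for the same time, one under 100% H2 and one under chamber gas. Then leave the chamber piece longer before moving it to 100% H2. Matching patterns mean chamber gas suffices for that extract and dye. Bands that catch up with time were just staining slowly. Bands that appear only after transfer were present but needed the richer gas. A band missing under both needs another explanation.

Don't assume that this behavior carries over to other hydrogenases or to purified enzyme. Run the check there first.

Chamber gas with benzyl viologen is still enough to detect Hox activity. In extracts kept anoxic, it shows the other two prominent bands, near 165 and 140 kDa. A stained band that is absent from a hox deletion strain is real Hox activity.

If you just need to see that Hox is active, stain in the chamber with benzyl viologen. If your conclusion depends on a form being absent, stain under 100% H2 first, with a matched chamber-gas piece for comparison.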